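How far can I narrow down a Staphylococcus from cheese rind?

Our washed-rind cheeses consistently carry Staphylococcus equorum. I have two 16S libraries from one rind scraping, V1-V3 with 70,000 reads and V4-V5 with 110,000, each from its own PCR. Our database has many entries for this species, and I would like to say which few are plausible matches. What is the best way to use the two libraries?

Your libraries came from separate reactions, and each primer pair amplifies the rind's species with different efficiencies. S. equorum may therefore make up quite different shares of the two, and some of its reads will carry errors.

This matters because software that combines regions, such as SMURF, models those counts as if each reference contributed equally to every region it amplifies. Faced with a surplus in V4-V5, it can add entries predicted to amplify only in V4-V5. Erroneous reads attract further lookalikes. Although the average species gains from combining, a sizable minority end up with more candidates than their better region would give.

So treat V1-V3, V4-V5 and the combination as three competing analyses:

1. Tailor the references to your primers and read length, with up to two mismatches per primer.
2. Filter out sequences under 0.01% of their library. Remove references with no reads in a region whose primers they match perfectly. At low depth, this can cost you real, scarce taxa.
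3. Reconstruct the full rind community for each analysis, holding the settings constant.
4. Pull out every S. equorum group of indistinguishable entries. Taking only the biggest would overlook groups arising from divergent gene copies or errors.
5. Give each entry a proportion p, equal to its group's frequency divided by the group's size and by the species' total frequency.
6. Score each analysis as exp(−Σ p ln p). Five equally weighted entries would score five.
7. Report the three scores and use the lowest-scoring list as your working answer.

When the combination scores worse, look for lopsided S. equorum counts and newly added entries that amplify in one region only. Picking the lowest score is an unvalidated shortcut, and it cannot recover a sequence your database lacks. Test the candidates against both libraries and, if you can plate the rind, against a colony's full-length Sanger sequence.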